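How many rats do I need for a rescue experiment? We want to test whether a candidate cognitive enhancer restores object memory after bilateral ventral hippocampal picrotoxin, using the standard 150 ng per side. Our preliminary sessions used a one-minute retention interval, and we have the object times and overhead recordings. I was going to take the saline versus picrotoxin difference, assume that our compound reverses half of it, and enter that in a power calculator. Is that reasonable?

Best answer: Find out what that difference represents before powering on it. Your dose can trigger seizure-related behaviour in most rats and reduce sample exploration, even in a nonaversive task. This could inflate the deficit by an unknown amount, and a mere anticonvulsant might then look like a memory enhancer. Findings conflict across labs, so check yours.

Go through the recordings for wet dog shakes, twitching faces, wild running, clonus and falls, especially 5–30 minutes after infusion. Set exclusions beforehand, covering convulsions and exploration below 5 seconds in either phase. Compare sampling and locomotion across treatments, and ask whether (novel − familiar)/(novel + familiar) falls mainly in affected rats.

If signs appear, pilot lower doses, remembering that 100 ng may also cause them. Base your calculation on a deficit that survives without signs or reduced sampling. If none does, you cannot yet claim a memory model. Ruling out nonconvulsive seizures takes electrophysiology.

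Budget for counterbalanced muscimol as well. Silencing the dorsal hippocampus can impair one-minute recognition, so your short interval does not establish an extrahippocampal mechanism.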